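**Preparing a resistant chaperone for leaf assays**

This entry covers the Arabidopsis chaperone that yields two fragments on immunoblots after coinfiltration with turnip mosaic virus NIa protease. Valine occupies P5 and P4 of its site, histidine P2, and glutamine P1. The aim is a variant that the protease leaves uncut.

1. Write out the P1 alanine mutant and slide the cut up to two residues each way, because removing glutamine alone may leave it cleavable.
2. Look for valine at P4 with a small P1′. Here, the P5 valine and new alanine fill those roles, probably allowing cleavage one residue upstream.
3. Change both P2 and P1 to alanine to disrupt both sites, then rescan.
4. Compare wild type and both mutants, tagged at each end, against active and inactive protease. Require absent fragments, since support for this fix comes from one protein.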